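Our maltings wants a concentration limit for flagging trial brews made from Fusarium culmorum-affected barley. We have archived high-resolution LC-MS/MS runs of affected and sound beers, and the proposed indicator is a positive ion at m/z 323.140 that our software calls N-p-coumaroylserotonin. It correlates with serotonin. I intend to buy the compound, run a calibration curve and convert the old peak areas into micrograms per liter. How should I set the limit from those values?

Isomeric amides share an exact mass but can differ in retention, fragmentation and response, so your curve only gives valid concentrations if the bottle matches the peak. Here it probably does not. The marker in beer from F. culmorum-infected malt yields m/z 131.050, cinnamoyl, where coumaroylserotonin yields 147.044. Its extra oxygen belongs to the amine half, even though it follows serotonin and has a similar overall spectrum.

Inspect the archived spectra first. A fragment at 131.050, leaving a neutral amine of 192.090, points away from the software's name. Use your purchase to spike an extract, and reject that name if it forms its own peak with the 147.044 fragment.

In that case, drop the micrograms per liter. Measure the relative response of a putative oxygenated cinnamoyl-serotonin derivative using 323.1 → 131.05, tuned on affected beer and matched in retention to the archived feature. Base any provisional limit on the spread among your sound beers. Support for this marker is still narrow, so check it across your own barley varieties before rejecting any lot.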